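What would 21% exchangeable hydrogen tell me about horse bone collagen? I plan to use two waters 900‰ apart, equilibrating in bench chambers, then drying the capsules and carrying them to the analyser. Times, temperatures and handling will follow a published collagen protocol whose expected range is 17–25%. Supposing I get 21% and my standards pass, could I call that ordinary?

Judging a result against someone else's range can mislead when their technique differs from yours, since the range reflects the technique too. Collagen equilibrated online under vacuum, for two hours at 60°C, can show only about 6%, and look like a failure beside 17–25%. Reports are mixed, so online users should check their own systems.

Your bench chambers and transfer make this an offline measurement, however, and you are matching the very procedure behind the range. Re-adsorbed vapour may contribute to offline figures, but the comparison is like for like. So yes, report 21% as ordinary for that protocol, and correct each sample with its measured fraction.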